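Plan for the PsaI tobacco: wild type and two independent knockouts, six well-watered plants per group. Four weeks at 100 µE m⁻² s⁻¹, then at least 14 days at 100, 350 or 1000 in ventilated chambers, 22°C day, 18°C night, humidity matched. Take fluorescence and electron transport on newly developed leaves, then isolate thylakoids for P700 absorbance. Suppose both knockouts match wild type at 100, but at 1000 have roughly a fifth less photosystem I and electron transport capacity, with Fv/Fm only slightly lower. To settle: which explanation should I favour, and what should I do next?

Let's start with the energy reaching the leaf, since brighter light also means more heat. At 1000 µE we deliver roughly 220 W m⁻² of visible light, against 22 at 100. Transpiration at a plausible 3 mmol m⁻² s⁻¹ removes about 130 W m⁻², and moving air takes much of the rest. We therefore expect well-watered leaves to sit within a few degrees of the air, perhaps at 24–27°C. Heat injury in tobacco needs something nearer 35–40°C, so we have a tenfold change in light against a comfortable change in temperature.

Next we ask which photosystem is limiting. If photosystem II damage drove the loss, we would expect a marked fall in Fv/Fm. Its small decline fits a secondary effect better. Damaged photosystem II is repaired in hours, whereas photosystem I takes days to replace, so modestly faster loss over two weeks could readily leave a 20% deficit.

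We should also consider the neighbouring, cotranscribed ycf4, which encodes a photosystem I assembly factor. Both lines would share any effect of the insertion on it. Normal content at 100 argues against a serious defect, though it leaves room for a mild one when demand rises.

We should favour a light-dependent need for PsaI in maintaining photosystem I, most plausibly by stabilising the complex. Next, we check whether the 350 plants are intermediate and immunoblot PsaA, the adjacent PsaL and PsaH subunits, and Ycf4. Following photosystem I in mature leaves after a shift to high light will then help separate faster loss from slower assembly.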